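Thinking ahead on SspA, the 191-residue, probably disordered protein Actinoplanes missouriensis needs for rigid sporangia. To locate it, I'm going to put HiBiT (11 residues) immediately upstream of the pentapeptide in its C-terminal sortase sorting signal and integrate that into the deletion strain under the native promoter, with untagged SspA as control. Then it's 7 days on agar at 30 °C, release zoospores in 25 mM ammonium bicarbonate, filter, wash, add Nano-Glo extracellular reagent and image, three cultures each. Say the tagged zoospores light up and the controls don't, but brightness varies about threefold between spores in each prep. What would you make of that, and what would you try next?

The detection reagent relies on LgBiT, a protein too large to cross an intact membrane, so light from washed spores means the tag is reachable from outside and attached well enough to survive washing. The dark untagged controls show that the signal depends on HiBiT.

I did wonder whether putting the tag beside the sorting signal could misplace the protein. But sortase cuts within the pentapeptide, and your insertion leaves that motif, the hydrophobic stretch and the charged tail intact, with HiBiT on the part that gets anchored. Eleven extra residues in a probably disordered chain should be well tolerated. Export is directed from the other end of the protein, so the tag would hardly send an internal protein outside, and failed anchoring would tend to shed SspA and cost you signal. Bright, washed spores are therefore unlikely to be a tagging artefact.

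A threefold spread between single spores is unremarkable. Differences in size, maturity, expression and focus, along with counting noise in dim luminescence images, could easily produce it. As it appears within every prep, I wouldn't read it as a culture problem or as separate spore types unless the brightness falls into distinct groups.

I would conclude that SspA is exposed on the zoospore surface, in somewhat variable amounts, as its sorting signal predicts. What remains open is how it is held there, so next I'd mutate the pentapeptide in the same tagged construct and compare washed spores with the release supernatant, also scoring sporangium rigidity against the tagged parent and the deletion strain. If sortase anchors it, the mutant should lose signal from spores or from SDS-washed wall material, probably with more in the supernatant. Loss of rigidity as well would tie that anchoring to SspA's function.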